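Small-RNA sequencing is used to measure the silencing RNAs that cells make against a virus, commonly by counting viral reads of 21 to 23 nucleotides. With the virus LCMV, other fragments, probably from messenger RNA ends, enter that window and can inflate the total. An extra nucleotide at their 5′ ends gives them away.

Pigment analysis has a comparable difficulty. Leaves given beet genes without a sugar-attaching enzyme make a compound with betanin's mass, but with glucose at another position, probably through a host enzyme. Retention against standards reveals it. In both fields, the criterion that admits the desired molecule also admits another.

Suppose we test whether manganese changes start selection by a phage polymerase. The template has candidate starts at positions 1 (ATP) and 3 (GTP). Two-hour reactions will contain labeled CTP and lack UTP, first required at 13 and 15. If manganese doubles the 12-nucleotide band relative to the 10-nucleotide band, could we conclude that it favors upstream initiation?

The 12-nucleotide position corresponds to the size window or the shared mass. Its unintended entrant is downstream RNA that passes the leaky stop at 13 and halts at 15. Manganese often lowers polymerase fidelity, so it might strengthen this band without moving a single start. Unlike the sequencing reads, the band carries no record of its 5′ end that we can look up afterward, so another reaction is needed.

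Without that evidence, the band is only an upper bound on upstream initiation. With and without manganese, label matched reactions solely with γ-32P GTP, omitting phosphatase and including an inactive-enzyme control. Call their long-to-short ratio r. In the body-labeled lane, let S be the short band's signal per labeled phosphate and L the long band's signal. Downstream RNA is S(1 + r), and upstream RNA is (L − rSn)/m, where n and m count labeled phosphates in the read-through and upstream products. Provided further read-through is negligible and turnover is similar, claim a shift only if the corrected upstream share rises.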